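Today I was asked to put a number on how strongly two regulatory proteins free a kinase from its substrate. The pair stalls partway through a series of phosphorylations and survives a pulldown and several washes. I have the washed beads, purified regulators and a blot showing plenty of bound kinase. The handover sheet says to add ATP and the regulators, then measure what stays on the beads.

Those washes may have left the kinase's nucleotide pocket empty. If the regulators work by speeding ADP departure, ATP alone would now bypass them and release most of the complex. I will first restore the product state with 10 µM ADP and 10 mM MgCl2, then compare early release at 16 °C using 100 µM ATP, with and without regulators. This only helps if ADP departure is the slow, regulated step, so I will check that loading suppresses release by ATP alone and that the regulators bring it back.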